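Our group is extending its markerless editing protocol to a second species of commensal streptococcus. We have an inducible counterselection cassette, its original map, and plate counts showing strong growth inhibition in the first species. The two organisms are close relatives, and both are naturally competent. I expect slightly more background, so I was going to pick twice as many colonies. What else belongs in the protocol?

Add a test of the cassette between insertion and replacement. Doubling your picks covers a small loss, but selection can disappear altogether in a close relative.

Begin by sequencing your actual stock, as the map may omit mutations acquired during construction. With xylose-controlled fst-sm, threonine at XylR position 7 gives useful selection in Streptococcus gordonii, while serine gives almost none. S. mutans does not reveal the difference. The evidence spans few strains, so let your own plates decide.

Rule out a host copy of the matching antitoxin, then place several variants at your target site in parallel. Count several clones of each on plain and inducing agar. Divide plain by induced CFU/mL to obtain R, and keep a variant that scores at least 1,000 and grows well uninduced. A score around one calls for a different variant, plus a second site to see whether location is responsible.

For 95% confidence of a hit, pick ln(0.05)/ln(1 − p) colonies, with p = f/(f + 1/R) and f your replacement frequency. Finish with a no-DNA comparison, a marker-loss check, sequencing and complementation.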